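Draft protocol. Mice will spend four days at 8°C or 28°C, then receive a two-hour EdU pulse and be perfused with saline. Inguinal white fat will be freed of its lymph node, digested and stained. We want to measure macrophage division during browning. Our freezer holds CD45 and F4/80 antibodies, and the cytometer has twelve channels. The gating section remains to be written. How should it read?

Comments. Labelled blood cells are the usual worry, but perfusion largely deals with them.

More consequential is the temptation to let one available antibody name a cell type during remodelling. Other lineages may share the marker and lend their activity to the target. Removing mouse microglia through CX3CR1, for example, also removes macrophages in sensory ganglia, whose role in pain can then be attributed to microglia.

An F4/80 gate could likewise overstate macrophage division. In cold brown fat it includes expanding monocyte-derived dendritic cells, and transcripts suggest that dendritic cells do most of the cycling. For white fat this is only a suspicion, and its macrophages may really divide. Settle it as follows.

1. Exclude eosinophils and monocytes, then gate macrophages as CD64+MerTK+.
2. Identify CD11c+MHCII+ dendritic cells among the rest, adding CD11b and CD209a for the monocyte-derived subset.
3. Back-gate all EdU+F4/80+ cells onto these markers.
4. Report increased macrophage division only if labelling rises within the macrophage gate itself.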